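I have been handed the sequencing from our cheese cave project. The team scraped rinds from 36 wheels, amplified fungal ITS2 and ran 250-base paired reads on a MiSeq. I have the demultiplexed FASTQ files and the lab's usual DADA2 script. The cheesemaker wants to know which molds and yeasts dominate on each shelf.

Our script could erase the very genus I am looking for. In certain fungi, ITS2 read quality collapses midway, so their pairs fail filtering or merging. Relaxing maxEE would leave the bad tails blocking merges. After removing primers, I will run every sample through paired-end Trimmomatic with SLIDINGWINDOW:5:20, cutting each read where its five-base mean quality falls below 20. Only then will I filter surviving pairs, with truncLen=0. I don't know whether rind fungi are affected, so I will compare genus counts with and without trimming, also watching for long amplicons losing their overlap.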